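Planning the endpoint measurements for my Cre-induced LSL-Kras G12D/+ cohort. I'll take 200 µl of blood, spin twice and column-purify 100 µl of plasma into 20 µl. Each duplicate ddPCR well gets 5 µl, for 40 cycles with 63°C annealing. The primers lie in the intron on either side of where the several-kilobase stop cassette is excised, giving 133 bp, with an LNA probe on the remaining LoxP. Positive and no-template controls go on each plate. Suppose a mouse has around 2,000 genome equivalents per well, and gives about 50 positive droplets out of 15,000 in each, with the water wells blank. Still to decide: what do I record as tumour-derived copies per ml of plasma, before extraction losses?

Unrecombined DNA could compete with the target or mimic it. The wild-type allele amplifies but lacks LoxP, and at roughly 0.1 copies per droplet it shares few droplets with a target. The unrecombined allele binds the probe, but its primer sites are kilobases apart, so copying is linear and gives negligible signal. Joining fragments through their shared LoxP would require co-occupancy and a suitably placed break, making it an unlikely source of 50 positives. Uninduced littermate plasma would measure that background, which water cannot.

Collection and purification matter less. Double spinning removes cells, and EDTA avoids the inhibition that heparin can carry through a column. However, plasma DNA is already fragmented, so only molecules spanning all 133 bp are counted.

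Droplet handling also leaves part of each reaction unread. Fifty positives in 15,000 gives 0.00334 copies per droplet. Assuming 0.85 nl droplets and a 20 µl reaction, that is about 79 copies per well. Each well represents 25 µl of plasma.

The figure to record is about 3,100 amplifiable recombined copies per ml, uncorrected for extraction or fragmentation, as the measure of tumour-derived DNA. Dividing the raw 50 droplets by plasma volume would give 2,000 and omit the unread fraction.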